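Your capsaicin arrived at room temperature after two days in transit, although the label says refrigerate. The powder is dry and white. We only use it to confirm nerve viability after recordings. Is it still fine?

Yes, it's fine to use. Dry capsaicin is stable for far longer than two days at room temperature and is routinely shipped that way. The refrigeration advice is for long-term storage, so put it in the fridge, tightly capped and protected from light, and let the vial warm up before opening to avoid condensation.

If you're making a fresh stock:

1. Dissolve it at 10 mM, about 3.05 mg/ml, in ethanol or DMSO. Handle the powder in a fume hood with gloves and eye protection, as it's a fierce irritant.
2. Store small, well-sealed aliquots at -20°C.
3. Dilute to about 1 µM in your bath solution on the day.

Rinse the bath and lines with ethanol, if they tolerate it, and then water afterwards, because residual capsaicin can desensitise the next preparation. If an occasional nerve doesn't respond, try a mechanical stimulus or high potassium before calling it dead, since not every afferent expresses TRPV1.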